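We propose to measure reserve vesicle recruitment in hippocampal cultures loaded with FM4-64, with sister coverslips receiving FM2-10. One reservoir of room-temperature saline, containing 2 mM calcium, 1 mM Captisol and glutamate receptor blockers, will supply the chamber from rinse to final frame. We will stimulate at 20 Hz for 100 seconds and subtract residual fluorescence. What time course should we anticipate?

This design infers a carrier's state from its label, which fails if the label persists where the carrier does not. In roots, for instance, escaped fluorescent protein lights up cells that never made it. With FM4-64, the danger is dye remaining on membrane until retrieval, so that exocytosis is underestimated.

That requires poor clearance during stimulation, as can occur with perfusion alone. Your reservoir, however, supplies Captisol throughout, and this β-cyclodextrin scavenges dye as fusion exposes it. Under these conditions the ordinary fit is appropriate.

Expect a nearly single-exponential decay with a time constant around 30 seconds. Experience varies between laboratories, but your sister coverslips already provide the check, since the faster-dissociating FM2-10 should destain no faster. I recommend running the proposal unchanged.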